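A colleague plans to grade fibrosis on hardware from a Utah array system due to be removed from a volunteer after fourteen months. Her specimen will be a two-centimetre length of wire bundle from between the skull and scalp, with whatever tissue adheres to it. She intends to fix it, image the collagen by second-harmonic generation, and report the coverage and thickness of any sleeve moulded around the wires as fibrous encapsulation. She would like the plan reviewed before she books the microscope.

The plan is sound, and a collagen sleeve on this specimen can be scored as fibrosis.

Collagen on these devices needs more care when it covers the electrode tips. On Utah arrays removed from human cortex, that covering can include the person's own pia, and second-harmonic generation detects fibrillar collagen in pia and scar alike. Anyone grading tips should therefore trace the covering's vessels, compare them with a photograph of the cortex taken before insertion, and consult the recordings from any region that matches.

Her length of wire, however, will come from between the skull and scalp. It lies outside the bone throughout implantation and never touches pia. A sleeve that follows its shape there must have formed around it after surgery, so a cortical photograph and spike records have nothing to add.

She should work in the following order.

1. Photograph the segment before cleaning it, and mark the end nearest the pedestal so that each measurement can be located.
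2. Fix it with the tissue attached. Note where the surgeon cut or stripped the sleeve, so that those gaps are not counted as places where no capsule grew.
3. Image along its length with 920 nm excitation and detection at about 460 nm, overlapping the tiles by 10%. Turn the segment to see the far side.
4. Calculate percentage coverage as the sleeved length divided by the assessable length, multiplied by 100.
5. Measure thickness perpendicular to the bundle at regular intervals, using cross-sections wherever the tissue is too thick to image through.
6. Give the sampling site with the results, since they describe the response beneath the scalp.

She can book the microscope and report the sleeve as a fibrous capsule, as she proposes.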